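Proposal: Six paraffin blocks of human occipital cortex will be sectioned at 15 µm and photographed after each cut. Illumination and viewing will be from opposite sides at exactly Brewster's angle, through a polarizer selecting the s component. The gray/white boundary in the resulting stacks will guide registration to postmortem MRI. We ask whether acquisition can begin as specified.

Review: Not quite. The design maximizes surface selectivity and assumes that useful contrast will follow. Yet a signal can come from precisely the right plane and mainly describe its smoothness.

Exact alignment on these blocks gives pronounced knife striping and poor tissue contrast, probably because the wax's reflection dominates. Registration would be deprived of the boundary meant to guide it.

Please add a tuning step. With both tissues exposed and the camera and polarizer stationary, elevate the source a few degrees, directing it down onto the block. Compare several offsets on one face, as no value is known to suit every rig. Adopt the one giving the best contrast before buried tissue becomes appreciable, and tolerate the remaining stripes. Fix the source, then establish anatomically which tissue is brighter, since the offset can reverse the order.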